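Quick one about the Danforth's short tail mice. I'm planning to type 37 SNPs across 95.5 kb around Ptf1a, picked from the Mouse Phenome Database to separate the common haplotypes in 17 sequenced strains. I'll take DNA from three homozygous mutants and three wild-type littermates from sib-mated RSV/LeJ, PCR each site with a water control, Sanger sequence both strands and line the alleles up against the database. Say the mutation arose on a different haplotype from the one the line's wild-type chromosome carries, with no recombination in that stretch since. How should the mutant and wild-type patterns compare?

Sib mating makes most of the genome homozygous, but choosing short-tailed carriers each generation keeps the mutation and its flanking DNA segregating. Without recombination across these 95.5 kb, homozygous mutants carry two copies of the haplotype on which the mutation arose, while wild-type littermates carry two copies of the line's other haplotype. Homozygotes die around birth, so their DNA must come from embryos or newborns.

Sanger miscalls could create false matches to database strains, but changing a haplotype assignment would generally require errors at several informative sites, repeated on both strands and in all three animals. That is very unlikely with clean homozygous traces. An isolated error would show up as disagreement between reads or littermates, and the water controls cover reagent contamination.

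The three mutants should therefore share one homozygous pattern, and the three wild types should share a different homozygous pattern. The groups should differ at every SNP that distinguishes the two haplotypes and agree at the rest, so differences at all 37 sites are not expected. Neither pattern should switch to the other partway along the interval. Each should match its own group of database strains, provided both haplotypes are represented among the 17. The mutant match would indicate the ancestral background of the mutation, without identifying a unique donor strain or making any of the differing SNPs causal.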